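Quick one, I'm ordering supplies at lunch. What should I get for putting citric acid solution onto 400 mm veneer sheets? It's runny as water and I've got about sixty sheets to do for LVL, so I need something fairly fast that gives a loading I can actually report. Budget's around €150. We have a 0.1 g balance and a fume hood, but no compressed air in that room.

Get a 100 to 150 mm high-density foam paint roller, spare sleeves and a plastic tray. It is quick, makes no acid mist, and should do sixty sheets in two to three hours including weighing. Add nitrile gloves, splash goggles, a plastic drying rack and a large light tray for the balance. The lot should come to roughly €50 to €80.

If citric acid is your only binder, coat and mark just the upper face of each sheet and leave each panel's top sheet bare. Two coated faces pressed together can delaminate, at least in poplar.

The reportable loading comes from weighing each sheet immediately before and after coating. Weigh the sheet itself, since the roller holds a lot. If yours are 400 mm square, 21.4 g of solution is 134 g/m², or 67 g/m² of acid at 50% by mass, which is a reasonable starting point per joint. Your balance is ample for that. Report the mean and spread as dry acid per area of joint, and say which faces were coated.

Saturate the roller first, roll off the excess, and make two light passes at right angles. Raise the weighing tray on a tub so the sheet clears the bench and you can see the display.

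If the veneer is fragile or rough, a hand-pumped garden sprayer with acid-resistant seals, about €20 to €40, is better, used in the hood. Dipping is best only if you want the sheets impregnated, as it coats both faces and uptake is harder to control.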